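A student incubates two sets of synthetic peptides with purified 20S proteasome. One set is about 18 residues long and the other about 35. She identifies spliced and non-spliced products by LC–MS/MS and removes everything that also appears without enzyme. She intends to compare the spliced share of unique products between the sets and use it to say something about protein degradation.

Question 1: Which set will probably show the higher share?

Answer: The shorter set will, although it offers fewer possible pairings. Around half of products retaining an original end are spliced, versus around 13% of internal products. The likely, but unproven, reason is that end fragments need just one cut and are abundant splice partners. Added length mostly contributes ordinary internal cleavage products.

Question 2: How should she make the comparison?

Answer: She should call products terminal when they contain the substrate's first or last residue in either partner, call the others internal, and flag ambiguous cases. She then divides spliced by total products within each class. If both fractions stay steady across lengths while terminal products become proportionally rarer, the mixture explains the gap. The internal fraction better approximates protein degradation, because synthetic ends are arbitrary.

Question 3: Has her control removed all false splices?

Answer: No. A synthesis impurity missing a residue can be cut into an apparent splice that appears only with enzyme. She should search undigested substrate for faulty precursors, exclude products sharing their junctions, and verify important products using an independent synthesis.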